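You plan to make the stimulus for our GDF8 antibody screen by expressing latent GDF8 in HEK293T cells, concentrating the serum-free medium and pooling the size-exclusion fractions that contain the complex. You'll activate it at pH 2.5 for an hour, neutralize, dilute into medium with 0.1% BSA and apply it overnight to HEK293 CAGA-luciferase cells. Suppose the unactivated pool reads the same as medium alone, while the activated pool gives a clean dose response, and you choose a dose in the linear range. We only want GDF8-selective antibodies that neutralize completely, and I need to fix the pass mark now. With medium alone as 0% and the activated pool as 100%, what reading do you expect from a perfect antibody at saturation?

The unactivated pool is silent and the activated pool gives a clean curve, so the signal depends on something that acid releases. A perfect antibody would bring it to zero only if all of that activity were GDF8.

Leftover acidity or salt seems an unlikely contributor after neutralization and dilution. The BSA is accounted for by using the same medium as the blank. Already active ligands, such as activin, should have appeared in the unactivated pool. Choosing a dose in the linear range also means excess GDF8 shouldn't defeat a saturating antibody.

But medium alone is the natural floor for a pure ligand, and this preparation is concentrated conditioned medium separated only by size. HEK293T cells can secrete their own latent TGF-β. Its small latent complex is close enough in size to latent GDF8 that the fractions could overlap. Acid activates it too, and CAGA cells respond to very low concentrations. It would be silent before treatment and titrate smoothly afterward, so neither observation excludes it.

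Overexpression should make GDF8 far more abundant, and the column should remove much of the larger TGF-β complex. Against that, TGF-β is considerably more potent on this reporter, so a trace by mass could supply a noticeable share of the signal. I can't calculate that share from these facts. A cutoff near zero could therefore reject exactly the selective antibodies we want while favoring ones that block more broadly.

Follistatin offers a practical reference because it neutralizes GDF8 and spares TGF-β. It also blocks GDF11 and activins, but I expect those to contribute little beside overexpressed GDF8.

I expect a perfect antibody to plateau above 0%, possibly by tens of percent, and I would not fix an absolute number. I would fix the rule now as a plateau within five percentage points of saturating follistatin on the same pool and plate. My one check would be that adding a pan-TGF-β neutralizing antibody to follistatin removes the remaining signal. I am moderately confident that the floor will be measurably raised, and much more confident that it is unsafe to assume zero.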